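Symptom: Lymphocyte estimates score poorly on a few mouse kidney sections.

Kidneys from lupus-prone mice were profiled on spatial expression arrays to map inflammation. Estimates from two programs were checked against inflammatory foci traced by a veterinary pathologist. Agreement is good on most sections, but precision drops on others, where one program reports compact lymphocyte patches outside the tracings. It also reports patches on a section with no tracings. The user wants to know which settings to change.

Possible cause: The tracings may have skipped real foci. Detecting a skipped focus lowers measured precision, so tuning the patches away could make the program worse.

Check: Leave the settings alone until the patches have been read blind. On every section, including those with nothing traced, collect untraced spots whose estimate from either program exceeds that section's upper quartile plus 1.5 interquartile ranges. Add the same number of random other spots, along with traced spots. Give a different pathologist shuffled, spot-sized histology crops with no groups or predictions attached. Ask for infiltration grades of 1 (low), 2 (middle), or 3 (high), and use a one-sided rank-sum test to see whether the patches exceed the random spots.

Remedy: If the patches grade above random tissue and look like traced foci, suspect incomplete tracing. Amend only the spots that were read, using a positive grade agreed beforehand, and rescore. If they grade like random tissue, they are probably false positives, perhaps from transcripts diffusing out of nearby foci. With no reader available, flag the sections and report scores with and without the disputed spots. Never relabel on predictions alone.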